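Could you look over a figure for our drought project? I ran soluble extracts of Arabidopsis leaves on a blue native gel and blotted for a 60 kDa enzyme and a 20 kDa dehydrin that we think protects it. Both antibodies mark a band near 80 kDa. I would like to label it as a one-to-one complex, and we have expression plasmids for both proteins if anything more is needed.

Dehydrins are largely disordered, so adding masses is unreliable. The real complex could run far above 80 kDa, while dehydrin self-oligomers land in your band independently. Purify both proteins, then run dilutions of each alone and a verified, reconstituted complex beside the leaf extract. Blot entire lanes for both. If the complex runs elsewhere and dehydrin alone reaches your band, label that signal as probably unbound. Should you move to membrane proteins, match detergent and lipid before excluding anything. Experience varies between labs, so test for these effects on your gels.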